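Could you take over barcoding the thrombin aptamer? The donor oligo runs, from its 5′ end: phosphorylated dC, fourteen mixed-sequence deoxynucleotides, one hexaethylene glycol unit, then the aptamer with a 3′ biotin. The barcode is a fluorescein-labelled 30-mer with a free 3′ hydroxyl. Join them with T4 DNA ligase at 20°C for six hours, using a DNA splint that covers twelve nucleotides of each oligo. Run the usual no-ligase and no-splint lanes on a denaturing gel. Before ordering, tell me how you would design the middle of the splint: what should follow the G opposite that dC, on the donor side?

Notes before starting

I'll count from the nick first. The phosphorylated dC is donor position 1, the mixed sequence occupies positions 2 to 15, and the hexaethylene glycol comes after that. A splint covering twelve donor nucleotides ends at position 12, leaving three ordinary nucleotides before the linker. If the glycol sat just behind the dC, I would have to think about bridging it and whether the ligase would tolerate it. Here the splint never reaches it.

Could the enzyme still be bothered by it? T4 DNA ligase grips roughly a turn of duplex on the phosphate side and is most demanding close to the nick. It gets twelve normal base pairs on each side, with a 5′ phosphate facing a free 3′ hydroxyl. The flexible linker lies beyond that, the biotin is further away still, and the fluorescein evidently leaves the reacting end unblocked.

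The thrombin aptamer can fold into a G-quadruplex, but none of its bases is needed for splint binding, and the linker separates it from the ligation arm. Folding should, if anything, keep those guanines occupied. As for temperature, mixed-sequence twelve-base arms should be well annealed at 20°C in magnesium-containing ligase buffer, helped by stacking across the nick. Six hours is ample, and the planned gel will show the fluorescent 30-mer shifting to a longer product only when ligase and splint are both present.

So the G should be followed directly, on the donor side, by the eleven bases complementary to donor positions 2 to 12, with no spacer, extra T or gap. The strands are antiparallel, so on the order form those bases come before the G. Written 5′ to 3′, the splint is the reverse complement of donor positions 2 to 12, then G, then the reverse complement of the barcode's last twelve nucleotides. I have little doubt that this will ligate, and I'll order it as a plain, fully complementary DNA 24-mer and keep the stated conditions.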